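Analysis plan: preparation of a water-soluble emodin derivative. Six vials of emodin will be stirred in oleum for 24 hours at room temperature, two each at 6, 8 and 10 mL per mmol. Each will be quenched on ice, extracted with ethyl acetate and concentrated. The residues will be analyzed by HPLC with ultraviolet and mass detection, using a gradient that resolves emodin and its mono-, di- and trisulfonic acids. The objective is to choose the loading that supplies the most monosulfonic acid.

Each chromatogram arises from two processes: sulfonation in the oleum, and its reversal after the quench. In acetonitrile/hexane at room temperature, crude di- and trisulfonated emodin converge on one monosulfonic acid in about three hours, and no disulfonated isomer persists. Single early injections could therefore rank vials by their waiting time. We will compare endpoints instead.

1. We will log every quench and injection time and analyze each residue immediately.
2. Each entire residue, unneutralized and without rigorous drying, will be stirred in acetonitrile/hexane with an inert internal standard.
3. Both layers and any solid will be sampled at one and three hours and injected promptly. Stirring will continue if polysulfonated peaks remain.
4. Amounts will be summed across phases, using calibrated ultraviolet responses. The monosulfonic acid will be identified by retention time and [M−H]⁻ at m/z 349.00.

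The primary outcome is final moles of monosulfonic acid per mole of emodin charged. Rising emodin will flag excessive desulfonation. The roles of acid, water and solvent have not been separated, so we will verify the endpoint at every loading.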